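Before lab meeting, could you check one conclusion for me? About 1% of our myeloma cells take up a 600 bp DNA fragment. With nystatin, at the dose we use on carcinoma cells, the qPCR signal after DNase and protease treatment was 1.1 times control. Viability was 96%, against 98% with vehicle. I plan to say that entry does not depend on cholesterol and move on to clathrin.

Hold that conclusion. If nystatin made just another 1% of cells leaky, each admitting as much DNA as a competent cell, they would replace the entire signal lost to complete inhibition. Neither your viability figures nor digestion excludes that, and tolerated doses differ between lines.

Retitrate with impermeant dye present alongside fluorescent DNA. Find a dose where the newly leaky percentage, multiplied by those cells' probe brightness relative to competent cells, is far below 1%. This criterion is reasoned rather than proven, so examine the cells as well. Then repeat the qPCR, adding a second, similarly checked cholesterol-targeting drug.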